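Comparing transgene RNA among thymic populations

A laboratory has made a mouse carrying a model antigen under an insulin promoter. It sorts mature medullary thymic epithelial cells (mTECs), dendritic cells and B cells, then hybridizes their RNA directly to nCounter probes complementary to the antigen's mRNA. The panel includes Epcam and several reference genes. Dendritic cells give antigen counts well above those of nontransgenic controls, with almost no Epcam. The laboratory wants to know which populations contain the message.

Most people would subtract background, normalize to the reference genes and compare populations, and here that is correct.

Unexpected positives need more care when they come from ordinary qPCR. That assay finds Ova across several antigen-presenting subsets in RIP-mOVA thymus, including dendritic cells, but only in mature mTECs in RIP-OVAhi. The wider pattern may arise because standard cDNA includes copies of antisense transcripts. Restriction therefore has to be established for the particular line and strand, whatever the promoter suggests.

This experiment already does both. No cDNA is made, and probes complementary to the mRNA do not pair with its antisense counterpart. The counts represent sense RNA, so separate strand-specific reverse transcriptions are unnecessary.

Proceed by expressing normalized antigen and Epcam counts as fractions of their mature mTEC values. An antigen fraction far above the Epcam fraction argues against epithelial carryover. Report that the dendritic cell population contains sense transcript, and give its level. If these cells also present the antigen, they may have made it themselves, so presentation alone would not establish transfer.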